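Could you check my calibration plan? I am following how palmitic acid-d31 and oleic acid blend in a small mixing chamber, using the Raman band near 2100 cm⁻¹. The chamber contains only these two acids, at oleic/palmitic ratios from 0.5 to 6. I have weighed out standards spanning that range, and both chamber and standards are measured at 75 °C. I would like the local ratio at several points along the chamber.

Use the standards you have. Fatty acid references fall short for ordered droplets in palmitate-loaded cells, probably because the acids mix incompletely at room temperature. That situation calls for phospholipid references. At 75 °C, both your acids are melted and miscible, and your standards are the same material as your samples.

Subtract the baseline and divide the oleic C=C band area near 1655 cm⁻¹ by the C–D area. Check that several positions in each standard agree, regress this quotient on the weighed ratio, and read your chamber compositions from the line.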